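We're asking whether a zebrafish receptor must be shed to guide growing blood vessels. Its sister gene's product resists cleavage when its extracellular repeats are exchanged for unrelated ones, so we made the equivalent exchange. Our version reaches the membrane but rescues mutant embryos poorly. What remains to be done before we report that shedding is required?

Poor rescue can arise when exchanged domains disrupt partner binding, even while shedding continues. The swap that protects fly Robo1 leaves Robo3 cleavable in culture and removes detectable binding to RPTP69d, which raises its surface level. Your receptor may differ, so check it directly. Tag both ends, locate the cut by sizing deglycosylated fragments against truncations, and make small changes there. Repeat the rescue only with variants that, at matched expression, shed less, bind ligand and partners, and retain any partner-driven rise in surface-to-total receptor. Otherwise, you cannot blame shedding alone.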